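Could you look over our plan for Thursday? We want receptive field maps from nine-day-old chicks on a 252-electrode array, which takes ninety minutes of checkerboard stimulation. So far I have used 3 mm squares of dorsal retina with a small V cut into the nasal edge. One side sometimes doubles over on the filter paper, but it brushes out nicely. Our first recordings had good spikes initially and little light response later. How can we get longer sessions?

Recordings like these come from living tissue whose cut margin is a fresh wound. In chicks, that wound can release spreading depression, a travelling depolarisation that shuts down responses far from its source. Your four corners, the V and the doubled-over side are all plausible triggers.

On Thursday, keep the dissection under infrared in oxygenated, high-magnesium Ringer, but do not count on magnesium to protect a square. Draw the slab, marking nasal and every place that folds. That drawing replaces the V. Exclude the folded side even if it looks perfect after brushing.

From what remains, cut a rounded piece 2–3 mm across, or less if that is all you have. Remove every remaining point before spooning it into the chamber, and pare away forceps marks along a gentle curve. Give it half an hour to attach, ganglion cells down, and run normal-magnesium Ringer at 37 °C.

The case for rounding is observational, so interleave test flashes with your checkerboard and look for a moving milky band. Healthy pieces should last several hours.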